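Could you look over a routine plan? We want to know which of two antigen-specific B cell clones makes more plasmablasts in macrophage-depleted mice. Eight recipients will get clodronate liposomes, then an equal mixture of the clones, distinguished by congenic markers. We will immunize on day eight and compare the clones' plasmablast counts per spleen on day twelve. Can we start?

Counts after depletion do catch my eye, because an agent with a second action gives its supposed target credit for both. The channel blocker GsMTx-4, for example, overstates the role of force sensing in clotting because it also inhibits a platelet ATP receptor. Clodronate can cut overall B cell numbers, which can masquerade as defective priming. Experience is mixed, so when comparing treated with untreated mice, you should check the totals and normalize to them if they drop.

That distortion requires the compared populations to sit in pools of different sizes. Yours share a spleen, so dividing both by total B cells would leave their ratio exactly as it was.

Go ahead. Count both clones in each mouse, run a paired comparison on the log counts, and report their ratio in these depleted hosts.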